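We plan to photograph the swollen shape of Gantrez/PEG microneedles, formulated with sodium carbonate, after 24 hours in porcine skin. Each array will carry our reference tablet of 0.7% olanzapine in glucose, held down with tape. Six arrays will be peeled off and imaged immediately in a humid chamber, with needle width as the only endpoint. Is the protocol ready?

The obvious objection is shrinkage through drying, which immediate imaging in humid air answers. I also considered that the gel will steep in a concentrated filler, because a supposedly passive ingredient can become active at high levels. Strong phosphate buffer, for instance, can sharpen the inhibition of bacteria by organic acids, possibly by adding ionic stress. A filler that weakened these needles would leave you measuring stumps.

For that to happen, the tablet must contain something that harms this gel. Reservoirs rich in hydroxypropyl-β-cyclodextrin do, and can strand Gantrez/PEG tips in skin within a day despite good dry strength, which is why they are paired with citric-acid-crosslinked PVA/PVP. Your tablet has no cyclodextrin, and glucose doesn't cause that breakage. Its failure to deliver detectable olanzapine is irrelevant to needle width. Keep this gel with this tablet and run the protocol unchanged.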